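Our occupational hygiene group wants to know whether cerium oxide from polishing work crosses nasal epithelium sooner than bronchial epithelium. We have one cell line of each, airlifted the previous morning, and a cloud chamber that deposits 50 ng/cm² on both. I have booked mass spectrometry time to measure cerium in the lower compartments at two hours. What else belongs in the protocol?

Add spare inserts, because each line builds its own surface fluid and equal deposition can therefore mean unequal concentrations and travel distances. Just before exposure, collect that fluid without rinsing. Ten times its microlitres, divided by insert area in cm², gives micrometres of depth. Report anything under roughly 10 µm as an upper bound, and include the mist's contribution.

Measure cerium separately in surface washes, cells and lower medium, both early and next day. Temporary retention in deeper fluid could pass for a slower tissue. Evidence for that is limited, so vary depth, confirm intact barriers and see whether the delay follows.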